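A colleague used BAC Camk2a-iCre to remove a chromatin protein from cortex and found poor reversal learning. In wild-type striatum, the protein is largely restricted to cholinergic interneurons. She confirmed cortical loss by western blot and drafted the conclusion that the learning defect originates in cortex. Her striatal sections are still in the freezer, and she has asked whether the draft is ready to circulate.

Most people would first stain for CaMKIIα and declare the interneurons spared if they looked negative. That cannot settle the matter, because transient or ectopic Cre leaves a permanent deletion. Her line recombines in approximately 80% of striatal cholinergic interneurons, so an efficiently deleted allele should leave only 10–20% of the positive striatal nuclei.

She should co-stain the frozen sections for the protein and choline acetyltransferase (ChAT). Controls give f, the fraction of positive cells that are cholinergic. A reporter cross gives r, the fraction of ChAT cells recombined, and checks a figure that has only narrow support. She can then compare the knockout-to-littermate ratio of positive nuclei per square millimeter with 1 − f × r. Protein loss with unchanged ChAT density would mean that the interneurons survive without it.

Either population could then explain the behavior, so the conclusion should wait for a test with cortical viral Cre. ChAT-Cre offers a complementary test but also targets basal forebrain. If those neurons express her gene, implicating striatum requires local deletion or rescue.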